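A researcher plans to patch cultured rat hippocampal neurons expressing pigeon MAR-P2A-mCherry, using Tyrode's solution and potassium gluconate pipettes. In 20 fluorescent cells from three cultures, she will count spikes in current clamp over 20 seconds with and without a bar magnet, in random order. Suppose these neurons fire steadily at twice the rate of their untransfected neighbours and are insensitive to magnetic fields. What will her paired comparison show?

The doubled firing rate is the first thing to account for. MAR, mCherry or the transfection itself could alter resting potential or input resistance, and that would badly confound a comparison of fluorescent cells with their neighbours. Here, though, each fluorescent cell is its own control and carries the construct in both windows. To create a paired difference, its effect would have to change with the magnet, which you have ruled out by supposing that the cells are insensitive.

The solutions also do more than support the recording. Potassium gluconate introduces a junction potential of roughly 15 mV, but that offset is the same in both conditions. The pipette gradually dialyses the cell, and Tyrode's solution can slowly evaporate or change temperature. These effects develop over minutes, compared with 20-second windows, and the random order prevents any drift from consistently favouring one condition. The light used to find mCherry is likewise a shared exposure before recording.

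Finally, the magnet could act on the rig. Moving it can induce a brief electrical transient or tug on steel parts and disturb the seal. To change the answer, this would have to add or remove spikes consistently across cells. A stationary magnet induces no current, the glass and silver wire are effectively nonmagnetic, and full action potentials are easy to distinguish from movement artefacts. With the magnet held clear of steel fittings and in position before counting, I would expect little effect.

Her paired comparison should show no systematic difference, with the within-cell changes scattered around zero and a ratio near one. If the neighbours fire at 2 Hz, for example, her cells will give about 80 spikes per window both with and without the magnet. The twofold elevation will be present in both conditions, and she will correctly find no magnetic response.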